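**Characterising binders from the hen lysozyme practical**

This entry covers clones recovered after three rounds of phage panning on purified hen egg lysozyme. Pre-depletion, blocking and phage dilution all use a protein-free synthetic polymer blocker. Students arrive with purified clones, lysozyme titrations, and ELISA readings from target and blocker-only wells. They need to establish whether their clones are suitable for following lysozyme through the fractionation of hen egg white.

Most people would start with unrelated proteins and the other components of the intended sample, and that is correct here. A blocker supplies a priority control when it contains a relative of the target, as milk does with α-lactalbumin, because binders to that relative can survive depletion. This blocker contains no protein, so the ordinary panel is sufficient.

1. Compare target and blocker-only ELISA readings, because clones can stick to polymer or plastic.
2. Test ovalbumin and ovotransferrin at the highest binder concentration used for lysozyme, because both are abundant in the samples.
3. Test cytochrome c at that concentration if space allows, because its positive charge helps reveal binding driven by charge alone.
4. Run the unselected scaffold against lysozyme and the same controls, to establish whether binding was acquired during selection.
5. Check whether the intended samples contain lysozyme relatives, because these could interfere. Titrate any like the target and report Kd(homologue)/Kd(lysozyme).
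6. Accept clones that bind lysozyme and pass these controls. Nothing in this selection calls for adding α-lactalbumin.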